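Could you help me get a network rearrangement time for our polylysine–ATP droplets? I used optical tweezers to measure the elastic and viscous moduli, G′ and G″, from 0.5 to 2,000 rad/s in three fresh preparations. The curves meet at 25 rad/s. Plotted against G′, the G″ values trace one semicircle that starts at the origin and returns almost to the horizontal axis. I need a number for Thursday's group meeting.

Most people would invert the crossover frequency, and here you should. That shortcut fails when a fast conformational mode has more than about a quarter of the slow network mode's viscosity. The crossing can then follow the fast motion, and you need a two-component Maxwell fit to recover the slower time. Your single, nearly complete semicircle is the signature of one Maxwell mode, for which the shortcut is exact. Report 1/(25 rad/s) = 40 ms, and estimate its uncertainty from the crossings in your three preparations.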